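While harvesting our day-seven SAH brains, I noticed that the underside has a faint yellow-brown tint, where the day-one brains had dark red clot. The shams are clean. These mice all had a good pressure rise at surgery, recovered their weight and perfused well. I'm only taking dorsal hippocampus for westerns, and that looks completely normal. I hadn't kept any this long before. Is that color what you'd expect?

Yes, that's what you'd expect at day seven. Mice clear most visible subarachnoid blood within a few days, and as the hemoglobin is broken down it leaves bilirubin and hemosiderin, which stain the surface yellow-brown where the clot sat. Perfusion won't wash that out because it is outside the vessels. With good pressure rises and clean shams, it fits a successful bleed that is resolving normally.

A normal-looking dorsal hippocampus is also expected, since it sits well away from the basal clot, so go ahead with your westerns. Dissect it cold, rinse briefly in ice-cold PBS, snap freeze it, and keep ipsilateral and contralateral sides separate. Wipe your tools after handling the base so you don't carry stained meninges into the sample, particularly if you're blotting for HO-1, ferritin or inflammatory markers.

It's worth taking a quick photograph of each underside before dissecting, as a record of the earlier bleed. Just don't score these with a fresh-clot grading scale, because clearance will make them look misleadingly mild. The pressure rise at surgery is your better measure of initial severity, and a faint or absent tint is no reason to exclude a mouse.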